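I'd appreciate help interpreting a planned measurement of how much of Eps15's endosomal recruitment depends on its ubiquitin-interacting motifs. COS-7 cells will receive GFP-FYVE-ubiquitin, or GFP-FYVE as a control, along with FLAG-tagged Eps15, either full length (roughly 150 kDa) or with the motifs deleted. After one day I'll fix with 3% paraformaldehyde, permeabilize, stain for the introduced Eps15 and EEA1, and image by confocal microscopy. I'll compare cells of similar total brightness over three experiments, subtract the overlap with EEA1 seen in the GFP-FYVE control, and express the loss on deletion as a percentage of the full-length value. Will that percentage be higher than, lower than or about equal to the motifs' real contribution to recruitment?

It should be about equal to the motifs' real contribution, within the precision of a colocalization measurement.

Your subtraction removes the overlap that occurs without the added ubiquitin, including chance coincidence of cytosolic Eps15 with EEA1 and any effect of the FYVE domain itself. What remains is ubiquitin-driven recruitment, and comparing the two Eps15 constructs tells you how much of that needs the motifs. Matching brightness keeps a difference in expression from passing for a difference in recruitment, and the two proteins are large and similar enough that fixation should retain them alike.

One might wonder whether the FLAG tag itself helps bring Eps15 to endosomes. To distort the percentage, it would have to act differently with and without endosomal ubiquitin, either by supplying its own route to the ubiquitin-coated membrane or by changing how the motifs bind. FLAG is an acidic, hydrophilic peptide of eight residues, about 1 kDa on a 150 kDa protein, with no membrane-targeting or ubiquitin-binding module. It is present on both constructs, and any general stickiness would also appear in the GFP-FYVE controls and be subtracted. The tag is therefore no reason to expect an overestimate or an underestimate.

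For each experiment, subtract each construct's own GFP-FYVE value, then calculate 100 × (1 − corrected deletion value / corrected full-length value). As an illustration, if full-length overlap rises from 10% to 50% and the deletion mutant rises from 10% to 14%, the corrected values are 40 and 4, giving a 90% loss. Report the mean and spread of the three experiments. A value near 100% means that recruitment to these ubiquitin-bearing endosomes depends almost entirely on the motifs.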